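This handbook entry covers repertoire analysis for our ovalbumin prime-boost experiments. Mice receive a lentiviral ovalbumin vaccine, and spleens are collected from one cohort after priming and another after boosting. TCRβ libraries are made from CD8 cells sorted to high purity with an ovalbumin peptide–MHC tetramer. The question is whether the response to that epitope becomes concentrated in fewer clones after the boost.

Compare diversity directly between the primed and boosted cohorts, and interpret it as a property of the epitope-specific response. A sequenced empty-vector group is needed when libraries come from unsorted T cells, where the preparation alone can reduce diversity about as much as the vaccine. Here the tetramer sort has already established what the sequenced cells recognize.

1. Record sort purity and cell yield for each mouse, because the number of cells collected limits how many clonotypes can be found.

2. Use comparable cell inputs and downsample to a common depth, so that better-sampled libraries do not appear more diverse.

3. Convert clonotype frequencies p into D = exp(−Σ p ln p). This gives the effective number of clones recognizing the epitope.

4. Compare log10(D) between cohorts with the mouse as the replicate, since even inbred animals recruit largely different clones.

5. Report a consistently lower value after boosting as narrowing of the response to this epitope. Keep the claim to that population, because the rest of the repertoire was not measured.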